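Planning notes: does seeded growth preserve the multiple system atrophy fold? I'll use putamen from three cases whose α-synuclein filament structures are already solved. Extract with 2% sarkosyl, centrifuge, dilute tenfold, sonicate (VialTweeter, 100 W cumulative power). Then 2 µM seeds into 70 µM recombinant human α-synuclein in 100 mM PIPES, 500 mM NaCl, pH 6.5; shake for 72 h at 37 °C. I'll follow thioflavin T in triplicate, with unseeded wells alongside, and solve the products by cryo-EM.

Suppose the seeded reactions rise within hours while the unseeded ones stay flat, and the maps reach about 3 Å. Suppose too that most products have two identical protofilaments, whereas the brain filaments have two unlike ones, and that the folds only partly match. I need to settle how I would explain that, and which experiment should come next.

The wrong conclusion to guard against is that growth changed the fold when something earlier was responsible. Flat unseeded wells and sharp maps would not reveal that, so the seed preparation deserves a look.

Sonication could conceivably remodel the templates. To explain these products, however, it would have to refold a tightly hydrogen-bonded core, either in most fragments or in a minority that then outgrew the rest. Sonication mainly snaps filaments across their long axis, and sonicated brain material generally retains its strain behaviour in cells and animals. With cooling, remodelling is an unlikely explanation.

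The unseeded wells also lack the extract's residual sarkosyl and lipids, which might nucleate assembly themselves. Pelleting and dilution should leave little detergent, while seeds at roughly 3% of total protein provide abundant ends and surfaces. Filament-driven growth is therefore more likely, although a control-brain extract would check this cheaply.

The larger difference lies in what the seeds are given to grow with. Brain filaments contain modified protein and enclose non-protein density between their unlike protofilaments. Unmodified monomer in high salt has no fresh supply of that presumed cofactor, and the seeds cannot furnish enough for up to 35 times their mass. Elongation may thus copy only part of the fold, or seed surfaces may nucleate a form favoured by the buffer.

The result should be read as showing that these conditions accelerate assembly without faithfully propagating the disease structure, most likely because the substrate and environment cannot sustain it. The next experiment should use the same seeds in near-physiological buffer, with and without a filament-free brain fraction or candidate polyanions, and with modified α-synuclein as a separate arm. Include matching unseeded and control-brain reactions, and judge success by cryo-EM recovery of both distinct protofilaments and the density between them.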